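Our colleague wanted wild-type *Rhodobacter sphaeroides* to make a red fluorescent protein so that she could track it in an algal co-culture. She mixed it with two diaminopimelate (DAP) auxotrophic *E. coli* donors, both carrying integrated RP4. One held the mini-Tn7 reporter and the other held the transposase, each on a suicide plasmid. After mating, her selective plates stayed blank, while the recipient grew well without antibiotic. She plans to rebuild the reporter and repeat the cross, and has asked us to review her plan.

The blank plates are no reason to rebuild the reporter. This three-strain cross can yield nothing in wild-type *R. sphaeroides* even with sound constructs. She should change the mating in two ways.

The first is to add a fourth strain carrying an RP4 helper plasmid such as pEVS104. It looks redundant beside donors that already encode transfer functions, but it recovers integrants, for reasons still unknown.

1. Choose a helper that can be counterselected, ideally another DAP auxotroph.
2. Wash all cultures and adjust them to OD600 3. Combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. Pellet at 4,000 × g, spot on antibiotic-free agar with DAP, and incubate at 30°C. Run several matings, trying both four hours and overnight, because these conditions come from *Novosphingobium* and are only starting points.
4. Resuspend in 1 mL. Spread dilutions and the concentrated remainder on selective Sistrom's medium without DAP, and count viable recipients without antibiotic.
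5. Divide resistant CFU by total recipient CFU. This frequency times the recipients plated predicts future colony numbers.

The second is to have transposase waiting in the recipient. This improves recovery substantially, probably because a suicide plasmid supplies it too briefly. If time is short, she should begin now, in parallel.

1. Introduce a replicating pBBR1 plasmid that expresses tnsABCD constitutively.
2. Grow that strain under selection, for example 25 µg/mL spectinomycin, and mate in the transposon.
3. Grow integrants unselected for a day and patch twenty for loss of the plasmid marker. Roughly a third should be cured.

She should then confirm the junction downstream of glmS by PCR and measure fluorescence. A near-consensus σ70 promoter is safer than lac, which is reportedly inactive here. Insertions are generally stable, but may slow growth slightly in minimal medium, so she should compare with the parent in her co-culture medium.

The evidence for both changes is limited. Running her original cross alongside will show what they gain her.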